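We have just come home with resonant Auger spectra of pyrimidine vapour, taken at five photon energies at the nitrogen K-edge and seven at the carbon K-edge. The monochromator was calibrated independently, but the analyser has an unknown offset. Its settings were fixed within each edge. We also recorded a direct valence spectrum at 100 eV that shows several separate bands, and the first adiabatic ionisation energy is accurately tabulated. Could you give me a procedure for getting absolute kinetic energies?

Calibrate on the valence band whose vibrational envelope changes least on resonance, even if the first band has the better known energy.

The nuclei move while the molecule is core-excited, which redistributes intensity among the ion's vibrational levels. Exciting equivalent atoms, such as your two nitrogens, can also break symmetry and bring in new modes. The origin keeps its binding energy, but you may no longer be able to pick it out. Taking a higher level for it makes kinetic energies too high, probably by one to a few tenths of an eV. Edge alignment and fits with the direct spacings are unreliable for the same reason.

1. Calibrate the 100 eV spectrum. The adiabatic origin is suitable for this.
2. Match the resolutions and overlay each isolated participator (one-hole) band on its direct counterpart at every photon energy. Let height and offset vary, and judge only the shape.
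3. Choose the band that changes least and keeps a recognisable peak. Do this separately for each edge, since a band can fade when its orbital has little density on the excited atom.
4. Read BE_ref from that same peak in the direct spectrum. Do not give a maximum an adiabatic energy unless the two coincide.
5. Measure the peak position, KE_ref, in each resonant spectrum. Add Δ = (hν − BE_ref) − KE_ref to the whole axis.
6. Plot Δ against photon energy within each edge. If it follows the absorption profile, your reference is probably moving. Also confirm that any distorted band has no signal below its adiabatic binding energy beyond broadening and hot bands.
7. Include the precision of BE_ref and any remaining shape change in your uncertainty.

The support for this approach is qualitative and narrow, so let your own overlays decide which band wins. An origin that stays clearly identifiable is still valid. If every band changes, use a calibrant gas or off-resonance spectra recorded with identical analyser settings.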